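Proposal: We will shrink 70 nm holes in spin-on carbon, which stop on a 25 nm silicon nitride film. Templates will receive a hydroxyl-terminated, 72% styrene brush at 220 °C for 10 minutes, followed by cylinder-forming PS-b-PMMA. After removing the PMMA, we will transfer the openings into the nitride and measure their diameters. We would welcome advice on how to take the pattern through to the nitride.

Review: A single surface treatment is being asked to serve two materials. Its composition alone cannot tell you what either will attract afterwards. Nor does a floor that attracts the core block necessarily join up with the core. It can collect a separate layer of that block, whose tethered partners then pile up overhead.

This brush can leave carbon PS-wetting while TEOS oxide remains PMMA-wetting, possibly because it grafts more sparsely on oxide. That combination leaves tens of nanometers of PS beneath the cylinder. For your nitride this is only a suspicion, but if it holds, an etch sized for the brush would stop short, and the nitride recipe would get the blame.

Please find out before choosing the etch. Prepare blanket carbon and nitride coupons, with and without brush, and include bare oxide as a PMMA-wetting reference. Coat them with lamellar PS-b-PMMA at 1.25 times its period and anneal. Provided the reference shows holes, islands mean PS wetting and holes mean PMMA wetting. Islands on brushed carbon with holes on brushed nitride would predict a plug. Measure the residue by cross-sectional TEM after PMMA removal, then clear it with directional oxygen plasma, timed as thickness divided by in-hole rate plus overetch, having checked that enough mask will remain.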